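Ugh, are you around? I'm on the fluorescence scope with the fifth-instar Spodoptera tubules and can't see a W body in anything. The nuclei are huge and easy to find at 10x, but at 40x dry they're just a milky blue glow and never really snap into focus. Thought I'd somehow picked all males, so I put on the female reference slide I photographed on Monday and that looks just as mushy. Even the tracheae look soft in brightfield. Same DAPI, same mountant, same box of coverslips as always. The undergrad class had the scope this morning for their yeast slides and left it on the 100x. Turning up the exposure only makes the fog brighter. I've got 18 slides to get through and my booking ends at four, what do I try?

It sounds like immersion oil on the 40x dry objective, probably dragged through it during the yeast class. Soft brightfield and a mushy reference slide point to the optics, so your preps are probably fine.

Lower the stage and blot the 40x front lens with lens tissue. Wipe gently with fresh tissue moistened with the facility's lens cleaner, or absolute ethanol if allowed, using a new piece each pass. It may take several. Check your coverslips and the stage for oil too, then try Monday's female. Crisp tracheae and a visible W body mean you're good to go.

If it's still soft, see whether the 40x has a correction collar that's been turned, and set it to 0.17. Also check that the objective is screwed in, clicked into place and looking at the coverslip side of the slide.

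If ten minutes hasn't fixed it, tell whoever runs the scope, as oil may have got inside. Try a clean 20x, which is often enough for nuclei that big, or find them at 10x and score with the 100x oil, without swinging the 40x through it.

Put the exposure back to Monday's setting, photograph a few fields per slide at several focal planes, and score after four. Redo any you've already called male.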